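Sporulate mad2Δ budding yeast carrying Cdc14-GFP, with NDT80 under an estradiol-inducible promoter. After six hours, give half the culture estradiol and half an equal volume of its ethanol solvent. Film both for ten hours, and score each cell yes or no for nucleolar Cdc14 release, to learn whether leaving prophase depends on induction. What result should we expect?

Ethanol might affect meiosis, but both halves receive the same amount.

The protocol does infer a cell's state from one marker in a mutant, which misleads if other states share that marker and need distinguishing. Indeed, mad2Δ and mad1Δ cells, unlike mad3Δ, often release Cdc14 before metaphase I kinetochore splitting. Timing their stages takes bulk Rec8 loss, with the slow approach to metaphase measured separately.

Early release may well occur here, but a cell releasing before splitting earns the same "yes" as one releasing afterwards. Both have left prophase, so proceed as drafted.

1. Follow every cell through the movie.
2. Report the fraction showing release in each half.
3. Expect release in many induced cells and few or no uninduced cells, since prophase exit requires Ndt80.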